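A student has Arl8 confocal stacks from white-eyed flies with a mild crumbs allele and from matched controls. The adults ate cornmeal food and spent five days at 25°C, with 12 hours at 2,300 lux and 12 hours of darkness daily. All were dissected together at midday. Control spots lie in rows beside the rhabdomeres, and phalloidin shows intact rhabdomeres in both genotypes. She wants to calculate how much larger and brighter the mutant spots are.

Start from what fills a compartment. Light drives rhodopsin turnover, which probably supplies the load that exposes this mutant's defect. Dim days could therefore leave the genotypes looking alike, while uninterrupted bright light makes both form clusters. These flies had 2,300-lux days with dark nights, and the controls show normal rows. Neither problem applies, so ordinary quantification can proceed.

Each image combines compartment signal with diffuse background. Outline longitudinal ommatidia in the phalloidin channel, so that Arl8 does not influence selection, and use slices at least 1 µm apart. For a region with mean intensity m and standard deviation s, detect spots at or above m + 5s.

Let A be the mean spot size in a stack, and let C be the control mean from that experiment. Since both share staining and imaging conditions, relative size is R = A/C, and the percentage increase is 100(R − 1). Calculate intensity in the same way.

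Stacks from one animal share its biology, so average them before testing genotypes. A ratio reliably above one indicates larger or brighter compartments in intact photoreceptors.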